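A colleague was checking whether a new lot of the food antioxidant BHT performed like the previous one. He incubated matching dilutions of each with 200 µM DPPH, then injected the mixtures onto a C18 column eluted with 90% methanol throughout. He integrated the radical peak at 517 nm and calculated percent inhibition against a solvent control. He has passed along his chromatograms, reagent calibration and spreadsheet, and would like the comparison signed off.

His approach is appropriate. The case that would worry a reviewer is a DPPH mixture injected into a gradient that begins mostly as water. There, the run itself turns radical into DPPH-H, enough to wipe out a peak at this concentration. One then has to inject increasing amounts of DPPH alone and work where the ratio of the two forms stops climbing, which may take around 2 mM or more.

His eluent, however, stays at 90% methanol from start to finish. The radical never meets a water-rich stage, and isocratic runs with this much organic solvent lose far less of it. A threshold meant for aqueous gradients gives him no reason to repeat the work with stronger reagent.

The review can proceed normally. Confirm that incubation times matched, that replicates agree, and that the areas fall within a calibration whose intercept is near zero. Then accept 100 × (control area − sample area)/control area as the inhibition, compare the lots at each dilution, and sign off if they meet the laboratory's usual tolerance.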